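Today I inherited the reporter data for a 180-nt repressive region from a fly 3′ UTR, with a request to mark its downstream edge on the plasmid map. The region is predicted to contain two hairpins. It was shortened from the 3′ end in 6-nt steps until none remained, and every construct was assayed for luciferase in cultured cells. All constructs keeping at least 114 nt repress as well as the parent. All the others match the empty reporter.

Normally I would draw the edge where repression first disappears, which can mislead if the cutting stopped soon afterward. A partly removed, unnecessary hairpin can disable several successive constructs, with function returning once it is entirely gone. This series, however, runs in small steps through both hairpins and down to nothing. The deeper cuts I would have requested already exist, and none restores repression. The last construct before the drop is therefore also the shortest active one. I am marking the edge at 114 and ordering no further 3′ deletions.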